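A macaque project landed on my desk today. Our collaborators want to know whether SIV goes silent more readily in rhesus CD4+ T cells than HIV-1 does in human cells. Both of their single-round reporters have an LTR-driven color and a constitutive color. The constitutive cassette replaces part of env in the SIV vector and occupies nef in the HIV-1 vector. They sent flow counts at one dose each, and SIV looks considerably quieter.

First I need an SIV reporter with its cassette downstream of the second tat and rev exons, even though Nef goes. The present insertion lies between the coding exons, where it could drain Tat and Rev and pass for a species difference. I'll consult the SIV annotation to confirm that the replacement keeps its splice sites, Rev response element, polypurine tract and 3′ LTR, with env separately inactivated.

I am extrapolating from HIV-1, where the evidence is limited and labs have conflicting results. To see whether it applies, I'll transfect both SIV versions and their parent, then run RT-qPCR for spliced tat/rev relative to gag. I'll also test whether adding SIV Tat wakes the original.

One dose each won't settle anything either, because raising the inoculum lowers apparent latency. I'll request serial dilutions and plot the double-positive share of marked cells against total infection. Both measurements are noisy, so I'll fit Deming lines over the common range. Only a gap that survives these changes deserves a biological explanation.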